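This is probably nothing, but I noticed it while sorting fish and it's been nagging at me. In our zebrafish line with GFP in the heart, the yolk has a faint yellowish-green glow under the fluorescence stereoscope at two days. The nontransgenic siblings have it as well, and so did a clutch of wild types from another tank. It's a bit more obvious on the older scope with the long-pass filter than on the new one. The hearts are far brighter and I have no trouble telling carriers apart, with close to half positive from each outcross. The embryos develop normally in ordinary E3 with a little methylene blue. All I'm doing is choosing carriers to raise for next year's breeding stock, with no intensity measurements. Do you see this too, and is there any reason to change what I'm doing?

What you're describing is normal yolk autofluorescence, and there's no reason to change anything. Zebrafish yolk contains naturally fluorescent compounds, and a faint yellowish-green glow at two days is well known. Finding it in nontransgenic siblings and unrelated wild types shows that it has nothing to do with your transgene.

The difference between the scopes fits too. Yolk emits over a broad range of wavelengths, so a long-pass filter lets through yellow light that a band-pass GFP filter, which your newer scope probably has, would block. Your E3 with a little methylene blue is fine as it is.

With bright hearts, healthy embryos and close to half positive, as expected from a parent carrying a single insertion, you can carry on choosing carriers on whichever scope is free. If you're ever unsure of an embryo, roll it so that the heart is clear of the yolk and look for the green signal beating.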